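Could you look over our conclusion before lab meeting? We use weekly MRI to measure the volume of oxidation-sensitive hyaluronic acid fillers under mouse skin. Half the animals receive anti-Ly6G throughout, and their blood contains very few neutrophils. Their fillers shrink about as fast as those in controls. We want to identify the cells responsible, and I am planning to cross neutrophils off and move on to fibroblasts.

Keep neutrophils as candidates, and repeat the scans in gp91phox-deficient mice, which lack the phagocyte oxidative burst, alongside controls matched for sex and background. Antibodies can nearly empty the blood while leaving enough neutrophils in a filler to oxidize it, however you image it. Also irradiate a cohort, transplant stem cells, and count filler neutrophils before and as shrinkage starts. If fillers persist without the burst, and shrinkage resumes when neutrophils return, that supports a key role for them. Both interventions affect other cells, so macrophages remain possible. For lab meeting, call the question unresolved.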